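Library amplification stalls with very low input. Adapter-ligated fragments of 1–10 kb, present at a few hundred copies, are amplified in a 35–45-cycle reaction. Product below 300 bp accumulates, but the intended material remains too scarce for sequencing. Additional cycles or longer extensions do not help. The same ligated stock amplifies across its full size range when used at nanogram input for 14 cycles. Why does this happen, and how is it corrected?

Short products are most likely outcompeting the library. Adapter dimers and primer dimers copy more efficiently than long fragments, and over 40 uninterrupted cycles they exhaust the reaction first. The nanogram result shows that the ligation worked. The main fix is to split the PCR into short, purified rounds. This can preserve the whole 1 to 10 kb range, probably because dimers are removed before they build up and reagents are renewed.

Run a no-template control. The same short product there indicates primer dimers or contamination, while its absence points to adapter dimers or short inserts in the stock. Then correct it as follows:

1. Clean the stock twice with 0.6x beads before diluting. Use low-bind tubes and 0.05% Tween 20 to limit losses.
2. Use a hot-start long-range polymerase, 0.1 to 0.2 µM primers and the highest workable annealing temperature.
3. Amplify in four rounds of ten cycles with ten-minute extensions. Between rounds, clean with 1.0x beads (0.6x if the short product survives), elute in 30 µL and transfer 10 µL into fresh mix.
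4. If dimers persist, use the same adapter sequence at both ends with a single primer. Short molecules then fold into panhandles that suppress their amplification.

Some length bias may remain, so pilot on diluted stock and compare sizes with your 14-cycle product. Only if long fragments are still lost, amplify size fractions separately or use emulsion PCR, which isolates competing templates. Use more input wherever possible, because a few hundred starting molecules can only yield a few hundred distinct fragments, however deeply they are sequenced.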